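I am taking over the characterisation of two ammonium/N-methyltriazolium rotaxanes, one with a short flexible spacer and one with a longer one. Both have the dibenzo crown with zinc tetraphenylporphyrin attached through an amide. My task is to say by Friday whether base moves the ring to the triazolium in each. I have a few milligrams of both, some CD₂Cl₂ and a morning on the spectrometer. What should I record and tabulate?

My habit would be to find the N-methyl singlet and look for an upfield move. But these rings carry the zinc porphyrin, and with that crown the methyl goes downfield when base is added. I should be ready for around 0.6 ppm. The reversal holds across spacer lengths, so I'll predict it for both compounds. If I forgot this, I could write off two good switches in one morning.

So the verdict has to come from elsewhere. The triazolium C–H and the CH₂ signals at the two stations mostly sense charge and hydrogen bonds to the crown, and they act as usual with the porphyrin there. I'll write "assigned from chemical shifts", since that way of placing the ring hasn't been compared with an independent one.

First I'll run each protonated sample and assign those signals along with the methyl. Then I'll add base and rerun at the same temperature. Last, I'll reprotonate and run each again. That makes six spectra.

My table will list the change after base and the position after acid. For the triazolium C–H, I want about 1.5 ppm downfield. For the CH₂ beside it, I want about 0.7 ppm downfield. For the CH₂ groups flanking the ammonium, I want about 1.2 ppm upfield. After acid, each should be roughly back at its starting value. The methyl gets its own column, but it won't decide anything.

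Should I explain the methyl in the report? It is tempting to say that the porphyrin folds onto the empty triazolium and is pulled away by shuttling. That is only a candidate, supported mostly by calculations, and deshielding by the arriving porphyrin edge or linker would look the same. My six spectra can't choose between them, and Friday's question doesn't require it.

Any compound whose three signals conflict or fail to recover goes down as unconfirmed. Any that shows all three changes and reverses them goes down as switching.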